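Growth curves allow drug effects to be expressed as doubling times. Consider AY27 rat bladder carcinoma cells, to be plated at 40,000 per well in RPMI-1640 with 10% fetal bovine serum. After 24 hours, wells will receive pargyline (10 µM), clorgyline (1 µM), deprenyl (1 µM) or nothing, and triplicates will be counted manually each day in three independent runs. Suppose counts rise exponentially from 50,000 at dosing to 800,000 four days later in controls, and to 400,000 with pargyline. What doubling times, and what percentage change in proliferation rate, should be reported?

Report doubling times of 24 hours for controls and 32 hours with pargyline, corresponding to a 25% reduction in proliferation rate.

Controls rise from 50,000 to 800,000 cells, a 16-fold increase, or four doublings in 96 hours. Their doubling time is therefore 96/4 = 24 hours. Pargyline-treated cells rise eightfold, which is three doublings, giving 96/3 = 32 hours. The correct baseline is the 50,000 cells present at dosing, because the change from the 40,000 plated occurred before any drug was added.

The exponential rate constant is ln 2 divided by the doubling time, giving 0.693 per day for controls and 0.520 per day with pargyline. Their ratio is 0.75, so treated cultures grow 25% more slowly. Equivalently, they complete 0.75 doublings per day instead of one. These are net population rates, reflecting division minus any cell loss.

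Two other percentages follow from the same counts but describe different things. Doubling time lengthens by 33%, since it is the reciprocal of doublings per unit time. The final count is 50% lower, but that gap depends on how long the experiment runs, because the rate difference compounds each day.

For the full dataset, average the triplicates, fit the logarithm of cell number against time separately for each run, and report the mean and standard deviation across the three independent runs. Apply the same calculation to the clorgyline and deprenyl counts.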